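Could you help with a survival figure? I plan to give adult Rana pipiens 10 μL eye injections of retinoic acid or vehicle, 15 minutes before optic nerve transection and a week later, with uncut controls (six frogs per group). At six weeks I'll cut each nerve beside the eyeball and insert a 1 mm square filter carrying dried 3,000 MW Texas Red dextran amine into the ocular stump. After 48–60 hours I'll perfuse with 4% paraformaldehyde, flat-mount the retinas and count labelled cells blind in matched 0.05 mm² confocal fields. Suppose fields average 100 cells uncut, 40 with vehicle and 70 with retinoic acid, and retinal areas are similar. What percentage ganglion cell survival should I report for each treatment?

Your counts depend on dextran filling the surviving cells, so incomplete labelling is the first thing I'd consider. Here, though, it meets freshly cut axons only millimetres from their cell bodies, and 48–60 hours is ample for a 3,000 MW dextran to travel that far. Applying it beside the eyeball also means that survivors needn't have regenerated to be labelled. The uncut controls are labelled identically, so a modest fraction of missed cells should largely cancel in the ratio.

With similar retinal areas, report **40% survival with vehicle and 70% with retinoic acid**, relative to uncut controls, a gain of 30 percentage points. Calculate confidence intervals using frogs as the replicates.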